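A yeast spot test is meant to tell you whether an enzyme stops growth through catalysis. You switch on either the normal enzyme or a disabled mutant. With potent enzymes, both can stop growth, probably because the mutant keeps a sliver of activity and is made in abundance. Catalysis then looks irrelevant. Crippled things can accomplish plenty in generous conditions.

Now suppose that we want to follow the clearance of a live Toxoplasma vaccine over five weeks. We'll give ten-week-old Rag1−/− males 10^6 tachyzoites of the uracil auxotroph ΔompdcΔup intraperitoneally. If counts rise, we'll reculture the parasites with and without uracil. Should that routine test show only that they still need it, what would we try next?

Notice that we're sorting strains into working and broken, without asking how broken. A handicap that looks total in one setting may be partial in another. Our parasite corresponds to the mutant enzyme, and weeks without T or B cells correspond to overexpression. The difference is that the parasite probably gets outside help, from tissue uracil, so the thing to vary is the nutrient. Keep hunting revertants, and you'll lose more mice without an explanation.

This strain multiplies in these animals while remaining auxotrophic. It reaches roughly ten times the inoculum in twelve days, and kills in the third week. So ask how little uracil it needs. Wash the parasites twice, infect fibroblasts, and offer doubling concentrations from 0.25 to 512 µM, plus zero. At 32 hours, count the parasites in fifty vacuoles per culture. Alongside, run cps1-1, which Rag1−/− mice reportedly tolerate. Expect growth to begin around 1 µM for ours and 32 µM for cps1-1, and pilot the stricter strain before attempting five weeks.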